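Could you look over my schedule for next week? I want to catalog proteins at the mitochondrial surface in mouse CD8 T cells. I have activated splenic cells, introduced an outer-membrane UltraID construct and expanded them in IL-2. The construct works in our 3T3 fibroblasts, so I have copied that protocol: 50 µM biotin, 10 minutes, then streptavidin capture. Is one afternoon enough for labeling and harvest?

Allow a night as well. In expanded human T cells, your fibroblast recipe can leave nothing detectable, and labeling may take tenfold more biotin and hours of exposure. Mouse cells need their own titration, so make 500 µM for 16 hours your lead condition in a pilot crossing 50 and 500 µM with 2 and 16 hours. Leave the cells in their usual biotin-containing medium to avoid deprivation stress. Then adopt the mildest treatment that preserves viability and gives a streptavidin signal well above that of unsupplemented cells.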